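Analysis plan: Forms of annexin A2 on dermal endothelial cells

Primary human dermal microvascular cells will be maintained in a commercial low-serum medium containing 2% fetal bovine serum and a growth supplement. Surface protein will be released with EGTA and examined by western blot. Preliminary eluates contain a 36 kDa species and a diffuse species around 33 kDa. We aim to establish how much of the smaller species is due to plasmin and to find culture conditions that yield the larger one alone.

The important detail is the 2% serum, which appears to be enough to supply meaningful chymotrypsin-like activity. That activity may generate most of the 33 kDa species, with plasmin cutting an estimated five residues away. Band intensity therefore cannot be read as plasmin activity, and a single inhibitor would let the other enzyme keep cutting.

**Design.** The four arms will be vehicle, chymostatin at 30 µM, α2-antiplasmin at 0.66 µM, and both inhibitors. Treatments will be present from the beginning of a 24-hour incubation in the usual medium. Chymostatin will be freshly added, given its short aqueous life. Every arm will be run on unstripped cells and on cells first exposed to 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. These sets will be analyzed separately, as stripping makes plasmin's contribution more apparent.

**Measurement.** EGTA eluates will be resolved across 30–36 kDa and probed with a C-terminal antibody. Lysate of stripped cells will define the full-length position.

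**Interpretation.** The primary comparison is the combination against each single inhibitor. We will record each fragment's position, sharpness and intensity. A shifted or narrowed band will be taken to suggest a remaining protease. Fragments that persist with chymostatin but vanish when α2-antiplasmin is added will support a role for plasmin. We will not assign percentages to the enzymes, since either can cut protein spared by the other. Preservation will require that no more than faint signal lies below 36 kDa.

**Supporting assays.** Serum and supplement will each be tested on a chromogenic chymotrypsin substrate, and low activity will count as relevant. Because plasmin blockade can promote release of membrane-bound annexin A2, medium will be cleared (2,000×g, 5 minutes) and its membranes pelleted (17,000×g, 30 minutes) for blotting.

**Limitations.** Prior support is qualitative and confined to one endothelial line. Cleavage sites are inferred, and neither the second enzyme's identity nor its source is established. Any change of cells, serum lot or medium will prompt a repeat of all four arms.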